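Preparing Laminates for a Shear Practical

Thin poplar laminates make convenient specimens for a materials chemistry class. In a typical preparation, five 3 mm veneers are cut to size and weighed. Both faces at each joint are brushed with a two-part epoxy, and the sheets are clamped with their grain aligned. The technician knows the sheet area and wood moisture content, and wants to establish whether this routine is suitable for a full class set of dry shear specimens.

Measure resin and hardener in exactly the specified ratio and mix them thoroughly, since an incorrect mixture will not cure properly. Then brush both mating faces as usual.

A different rule applies to veneer hot-pressed with citric acid alone. There the bond comes from the wood's own polymers, and two equally treated faces can separate, so one is left bare. The binder here is epoxy, which hardens into an adhesive layer of its own and benefits from wetting both surfaces. The routine is therefore suitable.

Wear gloves, ventilate the room and start with clean, dry wood. Allow the first coat to soak in briefly, and recoat any dull, dry patches, adding thickener if the supplier directs. Assemble within the working time. Clamp only firmly enough to close the joints and produce slight squeeze-out, because heavy pressure can starve them of resin. Leave the stack for the full cure at the stated temperature. Finally, cut and condition the specimens, inspect their edges and calculate shear strength as failure load divided by bonded area.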